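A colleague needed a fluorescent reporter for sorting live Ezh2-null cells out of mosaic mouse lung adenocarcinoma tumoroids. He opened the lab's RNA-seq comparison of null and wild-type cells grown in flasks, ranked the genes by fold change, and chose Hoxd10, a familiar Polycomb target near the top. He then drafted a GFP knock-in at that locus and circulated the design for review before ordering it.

This reporter will probably stay dark in both genotypes. Hox induction after Ezh2 deletion is a monolayer response in this cancer model. In tumoroids, Hox promoters retain residual H3K27me3 and remain off, so the sort would miss the null cells.

Choose the locus again using null and wild-type tumoroids. Look for a lineage gene that sheds H3K27me3 and reaches a useful absolute expression level, starting with Foxp2. Because the pattern has limited support beyond one model, measure both transcripts in your tumoroids before ordering. Afterward, verify the sorted fractions by EZH2 staining.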